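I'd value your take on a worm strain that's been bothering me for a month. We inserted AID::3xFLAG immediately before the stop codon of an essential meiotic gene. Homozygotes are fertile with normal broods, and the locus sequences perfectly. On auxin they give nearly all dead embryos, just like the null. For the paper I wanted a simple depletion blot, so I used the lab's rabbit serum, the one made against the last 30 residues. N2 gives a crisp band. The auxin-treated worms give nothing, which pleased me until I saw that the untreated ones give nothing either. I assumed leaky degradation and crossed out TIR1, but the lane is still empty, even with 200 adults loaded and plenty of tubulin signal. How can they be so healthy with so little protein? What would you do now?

Your worms probably have plenty of protein that the serum can no longer see. It was raised against the last 30 residues, and your tag is fused directly to them. Such sera can lose all binding even on a denaturing blot, possibly because they need the free terminal carboxyl group, which the fusion removes. Normal broods, the auxin phenotype and the empty lane without TIR1 all fit. The empty auxin lane therefore tells you nothing about depletion.

I would blot with anti-FLAG, starting with M2 at 1:1,000. Run N2, the tagged strain without TIR1, and the TIR1 strain with and without auxin, using 100 to 200 young adults each. Look for a band absent from N2 and lost on auxin, about 8 to 10 kDa above native size with the minimal degron, or nearer 30 kDa with full-length AID. Comparing the two untreated tagged lanes also measures any leaky degradation.

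If FLAG is weak, check detection with a known FLAG-tagged strain, then enrich by FLAG IP or stain dissected gonads. The tag could have lowered abundance to a level that still supports meiosis, but comparing that with N2 requires an antibody against another region.

For the paper, use the FLAG blot, ideally with gonad staining to show depletion in the relevant nuclei. That is especially useful with germline-restricted TIR1, since any somatic protein will remain on a whole-worm blot. Include dilutions of untreated tagged lysate to show how little fusion you could detect.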